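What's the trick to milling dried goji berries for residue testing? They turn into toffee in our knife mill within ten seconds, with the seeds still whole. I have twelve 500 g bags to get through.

Mill them deeply frozen with dry ice. Their sugars turn brittle when cold enough, which lets the blades crack the seeds as well. A freezer alone rarely does it, because the mill warms them within seconds.

Break up the clumps and freeze the bags overnight, at minus 80 °C if you can. Chill a steel bowl by grinding a little dry ice, then mix 150 to 250 g of berries with an equal weight of dry ice and wait five minutes. Pulse to break them up, then run at full speed in 10 to 15 second bursts. Add more dry ice at the first sign of clumping. For twelve bags, order about 15 kg to cover chilling and sublimation.

Combine and mix each bag's powder while cold, let the carbon dioxide escape from loosely covered tubs in the freezer, and weigh your test portions before it thaws and cakes. Use a mill rated for dry ice with a vented lid, wear cold gloves and ventilate the room. Warm water clears the toffee between samples.

If seeds survive, finish a subsample in a cryogenic ball mill. Without dry ice, soak 500 g in 850 g of cold water and blend thoroughly. Then 13.5 g of slurry equals 5 g of fruit, but extract promptly to protect labile residues.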